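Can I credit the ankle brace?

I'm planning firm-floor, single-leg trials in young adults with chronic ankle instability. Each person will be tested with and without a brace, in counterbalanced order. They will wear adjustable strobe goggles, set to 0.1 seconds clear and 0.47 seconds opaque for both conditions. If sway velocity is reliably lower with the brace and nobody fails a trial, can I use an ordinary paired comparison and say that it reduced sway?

A hasty verdict would wrongly blame the goggles and throw out a valid comparison. Trouble arises when different strobe settings are treated as increasing doses, because longer opaque phases also slow the flicker and can fail to increase sway.

Your braced and unbraced trials share one setting, 82.5% occlusion at 1.75 Hz, so the visual challenge is identical. Counterbalancing takes care of which condition gets the practice. Report those goggle values, run your paired comparison, and, given that result, conclude that the brace reduced sway under this visual condition.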